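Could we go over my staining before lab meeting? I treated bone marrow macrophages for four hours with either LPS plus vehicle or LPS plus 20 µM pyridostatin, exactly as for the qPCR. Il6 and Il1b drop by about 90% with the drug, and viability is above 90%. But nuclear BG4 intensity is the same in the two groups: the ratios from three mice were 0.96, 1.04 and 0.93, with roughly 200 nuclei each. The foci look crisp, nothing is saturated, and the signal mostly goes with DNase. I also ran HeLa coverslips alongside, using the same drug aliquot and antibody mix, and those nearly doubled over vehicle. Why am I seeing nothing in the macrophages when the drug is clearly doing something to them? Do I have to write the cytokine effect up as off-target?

No, you don't have to call it off-target. Your controls show the staining works. The likeliest reasons for the flat result are these:

1. Both groups had LPS. Given with or before pyridostatin, it can prevent the BG4 rise in macrophages, even though co-treatment still suppresses cytokines. The mechanism is unsettled and primary cells may differ, so test this first: stain vehicle and drug without LPS (20 µM, four hours) beside your current pair. A rise there supports stabilisation, without proving it causes the cytokine drop. If you need a rise with LPS present, try giving drug or vehicle four hours earlier, and repeat the qPCR on that schedule.
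2. The macrophages are barely replicating. BG4 signal peaks in S phase, and HeLa cycle rapidly whereas LPS arrests macrophages. Add a 30-minute EdU pulse to M-CSF-fed cultures, with and without drug. A rise confined to EdU-positive nuclei would support this.
3. The effect is local. Changes at a few promoters wouldn't move whole-nucleus intensity. Count foci in your existing images, then consider BG4 CUT&Tag or ChIP-qPCR at Il6 and Il1b. Include the pair without LPS, as co-treatment can erase promoter increases too.
4. Less drug reaches the nucleus, since macrophage lysosomes can trap basic compounds. A rise in γH2AX would argue against this, though no rise at four hours tells you little.

Off-target action remains possible at 20 µM. Check whether an unrelated ligand such as PhenDC3 reproduces the cytokine drop, and whether p65 still enters the nucleus 30 minutes after LPS. Blocked entry would point to upstream signalling.

For lab meeting, I'd say: "Pyridostatin suppresses Il6 and Il1b. Nuclear BG4 is unchanged with LPS present, so drug alone is next. Quadruplex dependence is still open." Show the HeLa data alongside.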